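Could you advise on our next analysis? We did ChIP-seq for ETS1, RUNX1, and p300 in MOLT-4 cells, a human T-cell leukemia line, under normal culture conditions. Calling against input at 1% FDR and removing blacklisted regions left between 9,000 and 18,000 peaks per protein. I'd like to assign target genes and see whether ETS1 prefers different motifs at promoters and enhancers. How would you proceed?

I would first restrict all three lists to accessible chromatin. Despite your FDR, a quarter or more could be in closed regions, where peaks mostly fail retesting. They are predominantly distal, so they would contaminate the enhancer half of your comparison.

1. Find a DNase map for MOLT-4 or closely related primary T-lineage cells.
2. For every protein, retain a peak only when its top 250 bp overlaps a sensitive region. Store the rest. This step matters most.
3. Confirm that overlap far exceeds that of 1,000 size-matched random sets drawn from input read positions.
4. Count losses separately for distal peaks and those centered within 500 bp of a transcription start site. Very heavy losses may mean a weak antibody or mismatched map.
5. Test 10 to 15 random sites each from retained peaks, dropped peaks, and peak-free open regions by qPCR in two independent ChIPs. Only retained peaks should routinely reach twofold over negative controls. Do check, because the evidence is thin and deep, reproducible data may benefit less.
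6. Assign targets from the retained peaks, and search promoter and distal sites separately for motifs.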